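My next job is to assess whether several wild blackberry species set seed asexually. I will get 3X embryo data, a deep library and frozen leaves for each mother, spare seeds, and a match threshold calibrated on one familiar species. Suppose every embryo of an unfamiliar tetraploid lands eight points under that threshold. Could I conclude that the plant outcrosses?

What catches my eye is that the threshold comes from a relative, and nothing from this mother has been shown to pass it. In some tetraploid apples, low-coverage genotyping error makes a plant's own DNA fail such a test. I don't know whether blackberries do this, or by how much, so I need to measure it here. Another tetraploid passing wouldn't settle it, since ploidy alone doesn't explain the apple problem.

I'll extract each mother twice, prepare those samples alongside embryos at 3X, and apply identical filters. Then I'll score them against her deep library, keeping homozygous and heterozygous sites apart, and compare mothers before pooling anything. If just one replicate is low, I'll redo it. If both are, I'll check the deep library's identity and go over mapping and calling.

Should her replicates sit with everyone else's, I'll keep the threshold and call those embryos non-clonal. Should they stay well below, I'll build her a separate baseline. Since that could still misclassify embryos, I'll withhold a verdict until seed flow cytometry or deeper genotyping supports it.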